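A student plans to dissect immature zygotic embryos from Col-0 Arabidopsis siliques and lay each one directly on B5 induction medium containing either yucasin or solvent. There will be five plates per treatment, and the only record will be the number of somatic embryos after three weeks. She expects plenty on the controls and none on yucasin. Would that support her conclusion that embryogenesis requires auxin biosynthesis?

It would not, as we can see by writing out what produces the count:

Embryos = explants plated × fraction surviving × embryos per survivor.

Her conclusion concerns the last factor, but the product is also zero when nothing survives. That is the outcome to expect here. Columbia bent-cotyledon embryos on B5 all die when placed on yucasin straight after dissection, probably because exposure begins so early. Given one day without it, they survive well enough to assay.

She therefore needs to measure the middle factor and keep it above zero. She should divide one batch among yucasin from day 0, the same dose after one day on inhibitor-free induction medium, and matched solvent throughout. All three move to fresh plates on day 1 to equalize handling. Living explants are counted at one week and at scoring.

If only the day 0 group dies, she adopts the delay. If both treated groups die, she tries a lower dose or fresh stock. She should claim reduced embryo formation only when living, growing explants yield fewer embryos than the control.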